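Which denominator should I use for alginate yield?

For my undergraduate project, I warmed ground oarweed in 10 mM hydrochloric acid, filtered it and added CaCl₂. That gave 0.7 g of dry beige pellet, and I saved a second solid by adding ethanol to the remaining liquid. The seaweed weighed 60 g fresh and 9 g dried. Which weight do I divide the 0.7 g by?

Use the dry weight, but your numerator needs attention too. After such gentle extraction, the pellet can be mostly other material, with fucose outweighing mannuronic acid. Counting it all could inflate yield severalfold, although the size is poorly established.

Have both solids hydrolysed and analysed by anion-exchange chromatography, with an alginate recovery control. Your percentage is 100 × 0.7 × 0.907 × (recovery-corrected mannuronic plus guluronic acid mass fractions) ÷ 9. Some alginate may turn up in the ethanol solid, so name each by its sugars. If analysis is unavailable, report "CaCl₂-precipitated solids, alginate content undetermined".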